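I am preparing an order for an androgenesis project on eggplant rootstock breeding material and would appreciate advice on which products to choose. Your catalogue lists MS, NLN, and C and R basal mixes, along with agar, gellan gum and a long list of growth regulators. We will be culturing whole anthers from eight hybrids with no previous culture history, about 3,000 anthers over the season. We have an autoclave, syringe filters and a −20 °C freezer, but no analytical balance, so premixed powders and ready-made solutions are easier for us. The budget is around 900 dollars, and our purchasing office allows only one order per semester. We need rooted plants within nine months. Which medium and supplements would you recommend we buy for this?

I recommend the C and R mixes with agar, the basis of the standard Dumas de Vaulx method for eggplant anthers. Add MS, zeatin riboside and gellan gum for a second induction medium, since some genotypes give only callus on C but can form embryos on this one. You can skip NLN, which is mainly for isolated microspores.

To allow for repeats, order 10 L of C, 20 L of R and 15 L of MS, all with vitamins, plus 500 g of agar, 100 g of gellan gum and 3 kg of sucrose. Choose 1 mg/mL solutions of kinetin and 2,4-D, about 100 mL each, and 20 mL of zeatin riboside, stored frozen. One-litre packets avoid fine weighing, and a kitchen scale reading to 0.1 g handles the rest. Check current prices, but this should fit your budget.

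Make C with 5 mg/L each of kinetin and 2,4-D and 120 g/L sucrose. The second medium is 2.2 g/L MS, 15 g/L sucrose and 7 g/L gellan gum, with 2 mg/L filter-sterilised zeatin riboside added after autoclaving. Give anthers on both eight days at 35 °C in darkness, then move them to 25 °C in light. On day 12, transfer to R with 0.1 mg/L kinetin and 30 g/L sucrose. Root embryos on hormone-free MS. Use 8 g/L agar in the other media and pH 5.8 throughout.

Include about 1,000 small dishes, rooting vessels, acetocarmine for staging buds, and colchicine if you need doubled lines this season. Confirm that you have a 35 °C incubator.

Nine months is feasible if donors flower by month three. Some hybrids may give nothing, especially those with wild parentage, and neither medium is sure to suit yours. Screen 150 anthers of each, half on each medium, scoring embryos and callus separately, and spend the remainder on the combinations that give embryos.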